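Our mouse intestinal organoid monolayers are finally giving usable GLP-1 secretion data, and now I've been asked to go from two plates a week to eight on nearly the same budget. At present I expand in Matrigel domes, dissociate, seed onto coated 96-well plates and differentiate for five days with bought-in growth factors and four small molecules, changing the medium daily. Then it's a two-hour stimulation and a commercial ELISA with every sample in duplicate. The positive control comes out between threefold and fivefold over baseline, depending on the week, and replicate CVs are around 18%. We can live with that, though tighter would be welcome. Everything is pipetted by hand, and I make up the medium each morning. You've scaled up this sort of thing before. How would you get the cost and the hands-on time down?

I'd start with the ELISA, probably your biggest cost. Run single measurements and keep the replicate culture wells, after confirming from existing duplicates that the ELISA contributes little to your 18% CV.

- Compare 384-well HTRF against your ELISA on split samples. It removes the washes, but must detect your baseline.
- Make medium weekly, adding frozen single-use supplement cocktails.
- Test feeding every other day on half a plate.
- Expand in batch-tested R-spondin and Noggin conditioned medium, keeping defined factors for differentiation.
- Use an electronic multichannel, which should also tighten seeding.

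Introduce culture changes one at a time, accepting those that retain threefold stimulation and similar CVs. Then run two four-plate batches weekly, with controls on every plate. Bank plenty of early-passage organoids first to limit drift.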